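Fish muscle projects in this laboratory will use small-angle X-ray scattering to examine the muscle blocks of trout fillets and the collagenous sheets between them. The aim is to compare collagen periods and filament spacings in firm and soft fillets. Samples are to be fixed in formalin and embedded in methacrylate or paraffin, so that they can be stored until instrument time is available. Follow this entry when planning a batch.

A quick reading of embedded samples could blame softness on lost collagen or a shrunken lattice when the preparation produced both appearances. In bovine muscle, Technovit 9100 removes collagen's peaks and leaves broadened myofibril peaks at about 1.4 times native q. This rests on very little material, and fish and other methacrylates need their own check.

1. Cut three pieces from one fillet, each including a visible collagen sheet. A shared source separates processing effects from differences between fish.
2. Leave one unprocessed, withdraw one immediately before embedding, and embed one fully. A solvent test alone misleads, because ethanol removes muscle peaks while leaving collagen's higher orders.
3. Scan all three over a wide q range at the intended thickness and exposure. Shifted peaks can escape a narrow range, and weak ones must be detectable under working conditions.
4. Compare summed meridional and equatorial profiles before fitting. This reveals the stage responsible for each change. Check the unprocessed piece too, since post-mortem muscle sometimes lacks myofibril peaks from the start.
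5. For muscle peaks in Technovit, first try two Gaussians at 1.4 times the unprocessed positions. Confirm a ratio near √3 to support the assignment, and record the spacings as altered. Never record absent peaks as collagen breakdown.
6. Test paraffin just as carefully. Prompt processing keeps weaker collagen peaks with a period about 2% shorter. After long storage in formalin and ethanol, those peaks are faint and muscle spacings are over 30% smaller. Do not rely on promptness to prevent that shrinkage.
7. Approve a medium only when its test piece shows the required peaks with acceptable shifts.

The firmness comparison needs near-native spacings, so arrange sampling around the instrument booking. Scan unembedded pieces from refrigerated formalin within 72 hours, sealed against drying, with a fresh piece as a check.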